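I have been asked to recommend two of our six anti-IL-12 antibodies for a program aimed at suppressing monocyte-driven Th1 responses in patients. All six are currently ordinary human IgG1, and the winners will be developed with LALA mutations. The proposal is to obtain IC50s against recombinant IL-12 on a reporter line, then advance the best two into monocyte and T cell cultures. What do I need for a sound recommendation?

Equal IC50s against premixed cytokine can conceal unequal potency near the cells secreting it. For IL-23 from CD64-positive THP-1 cells, an Fc that binds Fcγ receptors makes an antibody roughly 5 to 20 times more potent than its LALA counterpart. My own hunch is that receptor-bound antibody catches cytokine on its way out. Monocytes have these receptors too, though I cannot take the same outcome for granted with IL-12.

So I need LALA versions of all six now. I'll titrate each beside its parent, on one plate with an isotype control, both on stimulated monocytes mixed with reporters and premixed with monocyte-conditioned medium on those same reporters. Neither version is guaranteed its soluble IC50, so the dilutions must run from no inhibition to maximal inhibition. Patients have abundant IgG, which might compete away any advantage, so I'll also run the curves with human IgG.

Then I'll compare LALA-to-parent IC50 ratios. If a gap emerges only with monocytes present, I'll recommend the two best LALA antibodies in IgG-supplemented co-culture. If none does, the soluble ranking will pick them.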